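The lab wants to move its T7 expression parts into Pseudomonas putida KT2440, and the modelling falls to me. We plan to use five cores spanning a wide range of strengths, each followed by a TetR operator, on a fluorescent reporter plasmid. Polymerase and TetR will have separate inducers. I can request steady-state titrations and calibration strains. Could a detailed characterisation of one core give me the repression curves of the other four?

Most people would begin by fitting competitive binding to one core and swapping in the other cores' activation constants. That sends all five to the same background. In E. coli it overestimates repression, because T7 promoters level off at a floor that depends on the operator and grows with drive. A term proportional to drive lets the parameters transfer between cores there. That isn't established for P. putida, so I need to test it in our strain.

My candidate model is

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with x = T/K_A.

G is output, and T and R are polymerase and repressor levels. Background β, amplitude α and exponent m are shared. K_A is the core's activation constant, while K_R, n and δ belong to TetR with this operator arrangement. Here is a workable order.

1. I will calibrate T and R in P. putida by replacing each gene with a reporter.
2. I will titrate polymerase without TetR on one core, leaving m free. Unrepressed output at subsaturating polymerase will give the other four K_A values.
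3. I will check that the operator does not drive expression alone, and replace it if it does. I will also read all five assembled promoters without polymerase, since a junction can create host-driven activity. I can allow for that by adding it to β.
4. I will titrate TetR at fixed drive and fit K_R, n and δ. The calibration must show TetR still rising along the plateau, or I could be looking at inducer saturation.
5. I will predict the core least like the fitted one, measure it, and compare on a log scale, looking particularly at the floor.

If the titration falls to the no-polymerase reading, I will drop δ for that drive only. If it plateaus higher and the second core's floor lands where predicted, I will reuse δ for the remaining three. If the prediction misses, I will request titrations for all five.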